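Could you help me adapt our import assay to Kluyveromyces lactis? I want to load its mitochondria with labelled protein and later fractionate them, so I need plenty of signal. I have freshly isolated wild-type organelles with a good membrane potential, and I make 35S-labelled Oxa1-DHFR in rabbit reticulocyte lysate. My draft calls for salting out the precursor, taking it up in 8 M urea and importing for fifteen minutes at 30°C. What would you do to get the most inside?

The most useful change is to drop the salting out and urea. The strong Oxa1 presequence recruits TOMM34 from the lysate, which discourages aggregation and assists import. Your preparation probably removes such factors, and that can cost more than unfolding DHFR gains. This understanding comes from baker's yeast mitochondria, so the plan includes a check in your species.

1. Divide one translation equally. Leave one half as undiluted lysate, and process the other according to your draft, solely for comparison.
2. Prewarm about 50 µg of mitochondria per tube for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Avoid protease pretreatment, because the receptor Tom70 should be intact.
3. For each preparation, include a tube whose membrane potential has been dissipated. Folded DHFR can resist protease without entering.
4. Add untreated lysate last, at 1% by volume, and mix immediately. Give the comparison tubes an equivalent share of the denatured half. Save input samples of both.
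5. After fifteen minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
6. Treat with 100 µg/ml proteinase K for 30 minutes on ice. Stop with PMSF, reisolate the mitochondria and run the gel.
7. Choose the preparation with more protected mature signal above its control. For efficiency, divide that signal by the total precursor input, then multiply by the number of methionines in the precursor divided by the number in the mature protein.
8. Titrate lysate and mitochondria until the signal plateaus, and scale up for fractionation.

If import remains poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet. Should you ever have to predilute, include purified TOMM34 at 3 mg/ml. Serum albumin is not an effective substitute.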